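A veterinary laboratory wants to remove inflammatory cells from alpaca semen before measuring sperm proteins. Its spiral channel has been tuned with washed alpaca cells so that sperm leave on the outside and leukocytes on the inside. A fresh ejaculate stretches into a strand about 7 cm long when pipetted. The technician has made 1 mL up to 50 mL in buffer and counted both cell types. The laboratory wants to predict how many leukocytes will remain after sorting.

The 7 cm strand is the telling detail, because it suggests gel-like material that dilution may not disperse. On the human scale, threads up to 2 cm indicate low viscosity, 2-4 cm intermediate, and over 4 cm high. Both higher grades can disturb sorting.

Consider how a cell reaches an outlet. Lift forces and secondary flow set its position according to size. If gel collects along the inner wall, it can displace large cells outward while leaving sperm where they were. Sperm yield then looks healthy although most contaminants remain. This mechanism is unconfirmed, and applying limited human-semen bead evidence to alpacas is an extrapolation.

Let N0 be the starting leukocyte number and ci the fraction retained on pass i. Each output becomes the next input, so:

Nn = N0 × c1 × c2 × … × cn.

This reduces to a single fraction raised to the power n only if the fluid stays the same. However, passage appears to break up and remove the gel. Thus c1, and perhaps c2, can be near one, while later factors become small. Buffer performance promises too much, and first-pass performance promises too little.

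The procedure follows from this:

1. Spike a 50-fold diluted test sample with fluorescent 10-µm and 6-µm beads, checking that they track washed alpaca leukocytes and sperm, respectively.
2. At the washed-cell flow rate, begin with four passes, always returning the outer stream and discarding the inner.
3. Count beads and sperm each round, and look for the large beads to regain the inner wall.
4. Finish at the required purity, verified with actual leukocytes. Prewash or increase dilution if focusing stays disturbed.

Because each pass roughly halves volume, Vn ≈ V0/2^n, leaving about 3 mL here. Dead volume, including any parallel chips, must be smaller. Nothing in this process selects for live or motile sperm.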